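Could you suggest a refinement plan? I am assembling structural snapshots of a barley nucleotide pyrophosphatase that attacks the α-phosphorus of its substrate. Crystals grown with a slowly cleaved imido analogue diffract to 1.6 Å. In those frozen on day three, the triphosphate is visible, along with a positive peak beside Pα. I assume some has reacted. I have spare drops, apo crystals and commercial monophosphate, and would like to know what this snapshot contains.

Your spare drops are the best source of a product model. In-line attack inverts Pα, and product made in place can keep its new oxygen on the attack axis, even without ordered metal or leaving group. Commercial monophosphate may bind in a relaxed pose, leaving your peak to masquerade as an intermediate.

Let the drops age without adding analogue. Assay them for a first-order rate constant k, and freeze crystals around 3/k (95% conversion) and later. Accept those whose omit maps show clear monophosphate but no β- or γ-phosphate. Starting from a ligand-free model, build the phosphate in several crystals.

Soak an apo crystal too, and overlay both references on day three. See which puts an oxygen in your peak. This behaviour is documented for just one dUTPase, so barley may differ. If the poses agree, use either.

Then refine tetrahedral substrate at occupancy q and tetrahedral aged product at 1 − q, taking q from the leaving group if it departs after cleavage. A mixture should show weakened density for that group and the attacking water.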